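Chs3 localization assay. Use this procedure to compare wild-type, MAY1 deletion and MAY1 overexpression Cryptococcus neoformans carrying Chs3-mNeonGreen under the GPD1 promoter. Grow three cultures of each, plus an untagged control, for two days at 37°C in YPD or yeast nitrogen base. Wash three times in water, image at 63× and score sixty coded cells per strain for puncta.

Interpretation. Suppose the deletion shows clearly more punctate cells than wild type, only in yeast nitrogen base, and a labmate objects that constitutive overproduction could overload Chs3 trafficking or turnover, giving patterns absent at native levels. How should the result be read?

Your labmate's mechanism is reasonable, since export and sorting of a membrane protein have finite capacity. However, all three strains use the same promoter and fusion, so tagged wild type in yeast nitrogen base already shows what that load does when May1 is present. For overload alone to explain the difference, the deletion would have to produce appreciably more fusion specifically in that medium, and there is little reason to expect that from GPD1. If it instead clears Chs3 more slowly, that is itself an effect of losing May1. High expression could magnify it, and whole-cell fluorescence in your images will indicate whether abundance differs substantially.

The medium dependence also makes sense. May1 is a secreted aspartyl peptidase that works best in acid. Unbuffered yeast nitrogen base can fall to roughly pH 3 to 4 as ammonium is consumed, whereas YPD generally stays much nearer neutral, a difference of perhaps a hundredfold or more in proton concentration. With doubling times of a few hours, two days gives ample time for acidification and enzyme accumulation. The deletion should therefore matter most where you see it.

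I also considered whether the water washes could redistribute Chs3. They take roughly ten to twenty minutes, long enough for some endocytosis, but walled cells tolerate them well and every strain receives the same treatment. They would have to act selectively on one genotype from one medium, which is less likely than a difference established during growth.

I would read the result as evidence that May1 influences Chs3 localization or turnover in yeast nitrogen base, with more punctate accumulation in its absence. The objection does not overturn that comparison. Report it for GPD1-driven Chs3-mNeonGreen, without inferring direct cleavage. A native-promoter tag would be the follow-up for establishing how large the effect is at normal abundance.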